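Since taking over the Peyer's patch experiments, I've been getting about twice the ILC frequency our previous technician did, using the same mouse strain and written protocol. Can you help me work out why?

My best bet is a difference in gating or tissue handling, since written protocols rarely capture either. Start by analysing a few of the technician's raw files alongside yours with the same gating strategy, adjusting for instrument drift. If the gap disappears, it's analysis. Check the denominator, because live CD45+ cells and a tight lymphocyte gate give different percentages, then the lineage and CD127 boundaries. ILCs are so rare in patches that a little T or B cell leakage can double them.

If the gap remains, look at dissection. Surrounding lamina propria is proportionally much richer in ILCs, so taking a wider rim of gut raises the frequency. Trim closely with fine curved scissors and take all visible patches, usually six to ten, along the whole small intestine.

Next comes cell release and survival. Thorough collagenase digestion recovers ILCs that gentle mashing leaves behind, while rough or slow handling kills germinal centre B cells and shrinks the denominator. Match enzyme lot, timing and agitation, and keep cells cold otherwise. Absolute counts help here: similar ILC numbers with fewer B cells suggest B cell loss, whereas more ILCs suggest better recovery, extra tissue or contamination of the gate.

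Also check whether the lineage cocktail has weakened or changed. Putting CD3 and CD19 in their own channels and confirming RORγt in the presumed ILC3s will expose many impostors. T cells with little surface CD3 can still slip through but generally keep CD5, so check for CD5+ cells in your gate too, especially if you use Rorc fate mapping, which also labels T cells.

For your next run, use three or four age- and sex-matched mice, assign alternate patches to close or generous trimming, and include a viability dye and counting beads. If possible, have the technician or a colleague process some in parallel. Should the technique check out, compare age, supplier, room and diet with the old records, since microbiota can shift these populations.

Your figure may well be the more accurate one. If it's clean and reproducible, carry on with concurrent controls and avoid pooling it with the old data.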